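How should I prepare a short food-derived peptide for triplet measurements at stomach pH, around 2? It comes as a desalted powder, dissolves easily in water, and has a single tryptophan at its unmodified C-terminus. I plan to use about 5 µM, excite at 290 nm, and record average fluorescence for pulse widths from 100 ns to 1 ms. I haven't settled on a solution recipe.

Your emitter has a titratable group right beside it, and you'll be working where that group can be pushed either way. Excited molecules often have different proton affinities from resting ones, so switching on the light can start a shift in protonation. If the shift changes brightness and takes microseconds, a fit will confuse it with triplet kinetics. How long it takes depends on what else in the solution can carry protons.

The group in question is your terminal carboxyl. If losing its proton brightens the peptide, you could underestimate the triplet and judge the peptide less photoreactive than it is. A peptide's pKa and lifetimes differ from the free amino acid's, though, so treat this as a possibility to test.

For free tryptophan, acidifying with HCl alone produces a fluorescence rise at about 0.5–10 µs that masks the triplet. Light-driven deprotonation is the likely explanation. About 40 mM HEPES or Tris makes the rise negligible, apparently by quickening exchange, even several pH units below where you'd normally use either.

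Start with 40 mM HEPES, which is 0.477 g per 50 mL, titrated with HCl before topping up. Make matching samples at 0, 5 and 20 mM, and scan all four at your strongest irradiance. Any exchange artefact should fade along the series. Adopt 40 mM if the curve shape has levelled off by then, since a curve can slope downward and still contain some rise.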